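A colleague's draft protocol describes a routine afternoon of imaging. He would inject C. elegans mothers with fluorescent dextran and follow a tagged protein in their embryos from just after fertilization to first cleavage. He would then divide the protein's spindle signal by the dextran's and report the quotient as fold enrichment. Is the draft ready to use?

The division needs changing. Dextran itself becomes concentrated in the spindle region of early C. elegans embryos after nuclear envelope breakdown, so his quotient will run low. He should divide corrected spindle intensity by the embryo's intensity before its nuclei grow, then separately compare the protein's spindle-to-cytoplasm ratio with free GFP's.

An injected reference is acceptable only if it settles near one together with a free fluorescent protein. Polyethylene glycol is the first substitute to test, with no guarantee of passing. Approve the draft once it uses the early baseline.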